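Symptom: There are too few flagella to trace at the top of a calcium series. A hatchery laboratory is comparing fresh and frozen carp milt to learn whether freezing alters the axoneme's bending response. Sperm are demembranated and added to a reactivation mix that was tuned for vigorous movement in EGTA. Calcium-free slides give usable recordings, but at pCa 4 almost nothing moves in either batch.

Likely cause: The mix may contain too much ATP. Tuning for vigor favors high ATP, which can speed individual flagella while reducing how many start. Calcium worsens this loss in zebrafish, where beating at pCa 4 can vanish by 150–200 µM. The evidence is narrow, and carp may tolerate far more, so test before blaming calcium or sample damage.

Remedy: Set up 50, 100, 150 and 200 µM ATP alongside your present concentration, each in EGTA and at pCa 4. Add 50 µM ADP throughout to make frequencies more uniform. Keep demembranated sperm on ice and use them within an hour. Count moving and still cells independently of beat rate. Select the concentration with the most steady beaters at pCa 4, accept the slower rhythm, and apply it to the whole series in both batches.

Verification: Once the calcium slides beat, trace at least five frames covering a cycle. Regress pooled tangent angles on arc length and take the absolute slope as asymmetry. Give the percentage beating beside it, and retitrate if the buffer changes.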